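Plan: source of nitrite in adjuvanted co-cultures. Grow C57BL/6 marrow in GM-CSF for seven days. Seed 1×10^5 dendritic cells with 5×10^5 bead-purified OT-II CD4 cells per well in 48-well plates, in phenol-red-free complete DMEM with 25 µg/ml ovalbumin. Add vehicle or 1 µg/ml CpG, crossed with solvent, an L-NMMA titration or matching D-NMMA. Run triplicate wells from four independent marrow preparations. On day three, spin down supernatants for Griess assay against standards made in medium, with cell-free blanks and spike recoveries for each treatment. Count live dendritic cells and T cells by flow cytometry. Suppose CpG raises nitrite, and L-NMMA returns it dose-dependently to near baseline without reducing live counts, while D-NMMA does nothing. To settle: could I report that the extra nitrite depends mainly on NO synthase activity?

Griess colour reports nitrite from any source, so the attribution depends on whether something other than NO synthase could produce both the rise and its selective reversal. Nitrite contaminating the medium, ovalbumin or CpG would appear in the cell-free blanks and should persist despite L-NMMA. Phenol red is absent, centrifugation removes cells that scatter light, and standards made in medium account for its background effects.

An inhibitor could imitate suppression by interfering with colour development, but the spike recoveries for each treatment would expose that. L-NMMA also lacks the nitro group that makes some other arginine analogues troublesome in assays of NO products. The Griess reaction misses nitrate, so it underestimates total NO production. However, the claim concerns nitrite itself, and there is no evident reason why only the L isomer would divert nitrite into nitrate.

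Fewer producing cells would also lower the signal, but preserved live counts argue against this. T cell numbers might even rise as NO-mediated suppression lifts, which would not plausibly explain the loss of nitrite. L-NMMA can compete with arginine for uptake, an effect that D-NMMA may not fully match, but restricting the enzyme's substrate would still indicate dependence on NO synthase. Abundant arginine in DMEM could weaken inhibition, yet a return to near baseline would show that the doses were sufficient. If the extra nitrite arose independently of the enzyme, it should largely remain across the titration, or fall similarly with both isomers through a nonspecific chemical effect.

Marrow grown in GM-CSF contains macrophages as well as dendritic cells, and L-NMMA inhibits several synthase isoforms. The experiment therefore identifies neither the producing cell nor the isoform, but the proposed statement claims neither.

The work can go ahead as planned. Given the stated outcome and satisfactory blanks and recoveries, the risk of a substantial alternative source is low, and it can be reported with high confidence that the extra nitrite depends mainly on NO synthase activity.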